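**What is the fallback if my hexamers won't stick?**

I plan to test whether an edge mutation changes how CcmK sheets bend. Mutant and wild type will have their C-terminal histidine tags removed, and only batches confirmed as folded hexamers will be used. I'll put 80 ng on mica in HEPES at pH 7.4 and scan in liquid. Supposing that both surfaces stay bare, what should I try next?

**Best answer**

Misfolding is the usual suspect, but your batch checks exclude it.

Before making the surface stickier, consider that you're comparing two deformable things on one unyielding base. Pull both down firmly enough and they can adopt the same shape, whatever their own preferences.

Here the tempting fix is magnesium plus several times more protein. That can bring untagged hexamers onto mica, but as flat sheets, probably owing to direct adhesion. Mutant and wild type would then look alike, and you might dismiss a residue that really does control bending.

Go back to the uncleaved proteins, since losing the tag may well be why nothing binds. A short cationic tag grips negative mica and seems to hold the sheet loosely enough for it to curve. Give both proteins the same tag and linker, and switch to MES at pH 6.5, where histidines carry more charge. Leave out divalent cations, keep your 80 ng, and allow up to an hour. If binding is still poor, try pH 6.0 for both, then compare cross-sections of isolated patches.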